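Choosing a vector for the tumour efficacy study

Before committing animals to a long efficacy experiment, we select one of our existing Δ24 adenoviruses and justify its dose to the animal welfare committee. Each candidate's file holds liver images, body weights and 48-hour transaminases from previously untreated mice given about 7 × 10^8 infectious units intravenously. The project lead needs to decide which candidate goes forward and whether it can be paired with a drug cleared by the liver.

1. Defer selection until every candidate and vehicle have enzyme results at both about 12 and 48–72 hours. A normal late value can follow an early injury associated with capsids killing Kupffer cells. A normal early value can precede severe injury linked to viral gene expression.
2. Confirm those windows in the efficacy strain by piloting 6, 12, 24, 48 and 72 hours. Findings vary between laboratories, and the early-only pattern in BALB/c mice has limited support.
3. List particles beside infectious units, since capsid loads may differ.
4. Assay ALT and AST for hepatocyte injury and LDH as a nonspecific sign of Kupffer cell death. ALT alone may not distinguish candidates.
5. Agree humane endpoints, observe at 10–30 minutes for transient lethargy or prostration, and track weight and signs for 72 hours, because enzymes can miss illness.
6. Run one-way ANOVA with Dunnett's test against vehicle at each time. Advance only candidates acceptable in both windows, since either injury could complicate drug dosing. The combination still needs its own tolerability check.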